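Dear colleague,

Glance at dark gaps in fluorescent gelatin beneath tumour cells, and you might call them all digestion. Yet some are tears, probably made by cells pulling on the coating, and counting them exaggerates digestion. Whenever a layer gives way under force, the damage can pass for biology. Now to your question.

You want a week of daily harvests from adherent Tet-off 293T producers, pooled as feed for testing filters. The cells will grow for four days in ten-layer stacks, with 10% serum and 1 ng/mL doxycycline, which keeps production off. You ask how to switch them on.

Your supply also depends on a loosely held film staying put under stress. Your cells correspond to the gelatin, although the force would come from moving liquid. Rinsing out the drug tends to make the week's yield smaller and less repeatable, probably by loosening them, and you might blame a poor cell stock. A microscopist can exclude tears afterwards, but you cannot recover missed harvests.

So induce without any rinse. At this dose, medium changes are enough: 20 mL left behind in 1,000 mL of fresh medium gives about 0.02 ng/mL. Drain gently, then at once add 1,000–1,500 mL of warm, doxycycline-free complete medium per stack, pouring slowly. Discard and replace it at 24 hours, and harvest and refeed daily from 48 hours.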